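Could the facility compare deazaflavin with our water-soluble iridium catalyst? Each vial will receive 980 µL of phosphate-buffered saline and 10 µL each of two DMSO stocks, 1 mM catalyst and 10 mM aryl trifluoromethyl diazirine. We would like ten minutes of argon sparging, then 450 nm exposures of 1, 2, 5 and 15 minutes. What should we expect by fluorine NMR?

Whenever unrelated catalysts arrive with a single recipe, we ask whether it puts either outside its working range, since that can decide the ranking. With deazaflavin, the concern is a DMSO-rich mixture chosen to dissolve a greasy competitor. Irradiation then produces dimethyl sulfone and speeds the loss of deazaflavin, making it seem weaker.

Your volumes, however, come to only 2% DMSO, which deazaflavin tolerates, and your iridium dissolves in water. The one buffer is fair to both.

Expect both to reach essentially complete conversion by 15 minutes, with deazaflavin probably finished by about five. The diazirine signal should give way to that of its alcohol product, and any difference in speed should appear in the early samples. We will run the comparison as you describe it.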